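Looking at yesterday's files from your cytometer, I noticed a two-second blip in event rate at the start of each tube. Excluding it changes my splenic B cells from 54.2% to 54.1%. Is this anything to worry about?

No, that's nothing to worry about. A brief blip at the start of a tube is normal as the sample boost ends and flow settles, and a shift of 0.1 percentage points is well below ordinary variation between mice. Yesterday's data are fine to use.

For consistency, apply a time gate that drops the first two or three seconds from every file, then carry on with your analysis. If you calculate absolute counts from acquired volume, use the volume for that same window.

On future runs, letting each tube flow for about five seconds before you press record should keep the blip out of your files.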